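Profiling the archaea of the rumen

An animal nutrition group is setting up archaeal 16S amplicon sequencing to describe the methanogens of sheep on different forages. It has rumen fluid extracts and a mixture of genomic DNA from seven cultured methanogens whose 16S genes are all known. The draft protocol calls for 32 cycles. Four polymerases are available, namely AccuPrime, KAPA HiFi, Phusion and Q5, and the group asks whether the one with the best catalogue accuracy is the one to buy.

Community amplicons contain two kinds of false sequence, and software deals with one much better than the other. Miscopied bases fall roughly tenfold on denoising. Chimeras, made when a partly extended strand primes on a related gene, often escape the programs meant to find them. Catalogue accuracy refers only to miscopied bases, and enzymes of similar fidelity can differ severalfold in chimera formation. Buying on that figure therefore targets the more easily repaired fault.

Begin by amplifying the methanogen mixture and a few typical rumen extracts with each enzyme. Use the planned 32 cycles and also, say, 24 and 28. Note yield and primer dimers, and sequence the products.

Next, use the known genes to generate every chimera that two parents could form. For each read from the mixture, count the differences from the closest true reference, R, and from the closest chimera, C. Call the read chimeric when R − C is at least 3. Multiply the number of such reads by 100 and divide by the total to obtain the chimera percentage.

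Set those reads aside and calculate the base error rate of the others, before and after denoising. Then pass the full set of mixture reads through the routine chimera caller and find what fraction of the known chimeras it recognises. The amount a caller discards cannot rank enzymes by itself, because it also depends on sensitivity.

Finally, buy the enzyme that forms few chimeras while giving acceptable denoised errors and enough product. Cycle no more than yield requires, since both faults grow with cycling, and keep the results as the baseline for later runs.

AccuPrime and KAPA HiFi are reasonable early favourites, though KAPA can give poor yields. That expectation has slender support, drawn from bacterial V4 amplicons. Archaeal primers, other buffers and real rumen diversity may change the gaps, which is why the group needs its own measurement.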